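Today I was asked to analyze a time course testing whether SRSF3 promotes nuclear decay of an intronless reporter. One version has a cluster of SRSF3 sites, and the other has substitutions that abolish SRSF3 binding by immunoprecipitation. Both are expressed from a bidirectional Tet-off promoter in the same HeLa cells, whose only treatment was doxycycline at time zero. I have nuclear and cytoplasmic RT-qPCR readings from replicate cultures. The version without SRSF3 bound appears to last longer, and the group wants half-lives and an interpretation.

Knocking down SRSF3 in HeLa cells also lowers RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT, so an RNA can become stable simply because decay machinery is missing. That problem arises when the protein is depleted. Here SRSF3 was kept off one RNA by changing its sites, and both reporters share the same cells and the same supply of NEXT. Loss of the adaptor cannot explain a difference between them. I can do the ordinary analysis without extra blots or partner rescues.

First I will confirm that each primer pair distinguishes its own reporter and amplifies efficiently. The controls without reverse transcriptase must be clean, because an intronless cDNA looks just like its DNA template. I will also check the fractionation markers.

Then I will normalize each reading to a stable reference RNA in the same fraction and divide by the value at time zero. For each culture and reporter, I will fit the natural logarithm of the fraction remaining against time. If the plot is reasonably straight, the negative of the slope is the rate constant k, and the half-life is ln(2)/k. I will compare reporters as pairs within each culture and give the half-life ratio with a confidence interval.

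Next I will read the two compartments together. SRSF3 supports export, so a mutant could linger in the nucleus merely by leaving slowly. Adding nuclear and cytoplasmic amounts on a per-cell basis will show whether the RNA as a whole survives longer, and the separate curves will help locate the difference.

If the mutant really is degraded more slowly, and export does not account for the nuclear difference, I will conclude that the SRSF3 sites promote this reporter's nuclear decay. Together with the binding data, that supports SRSF3 acting on the transcript itself, and I will write it up that way.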